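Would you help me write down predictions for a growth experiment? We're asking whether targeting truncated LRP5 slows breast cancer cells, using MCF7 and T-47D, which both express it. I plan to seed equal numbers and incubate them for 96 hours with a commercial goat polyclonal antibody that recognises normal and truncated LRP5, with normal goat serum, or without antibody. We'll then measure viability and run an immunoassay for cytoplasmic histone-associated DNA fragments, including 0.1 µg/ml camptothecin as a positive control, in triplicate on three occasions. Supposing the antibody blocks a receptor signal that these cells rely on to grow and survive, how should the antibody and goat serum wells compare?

It helps to start from what each assay detects. Viability, assuming a metabolic assay, reflects cell number and activity, so it falls with either slower growth or death. The immunoassay detects nucleosomes released into the cytoplasm during apoptosis, whatever the trigger. Camptothecin shows that you can detect that process.

Could the antibody preparation give both signals without acting on LRP5? Goat immunoglobulin at ordinary blocking concentrations is generally well tolerated, and the serum wells broadly cover exposure to goat protein. They wouldn't cover a preservative such as azide. A stock containing 0.1% azide is about 15 mM, so a hundredfold dilution gives 0.15 mM, where I'd expect a modest effect at most, while a tenfold dilution could matter considerably. Check the datasheet and exchange the buffer if necessary. If the receptor signal were irrelevant and the preparation harmless, antibody and serum wells would look alike. General toxicity would instead also harm cells that don't depend on LRP5, making such a line a useful specificity check. Nothing you describe points to that toxicity, and it wouldn't reverse your prediction.

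Cell loss could also hide some apoptosis, because by 96 hours fewer cells remain and late apoptotic cells leak their nucleosomes. Erasing the increase would require most death to be over well before harvest, which is less likely with sustained signal blockade than with an acute poison. MCF7 lacks caspase-3 and may fragment its DNA less strongly, so judge each line against its own controls and allow for cell number.

I'd predict lower viability and more cytoplasmic histone-associated DNA fragments in antibody wells than in goat serum wells, in both lines. Serum wells should resemble untreated wells, and camptothecin should raise the fragment signal. Because the antibody recognises both forms, this would support dependence on LRP5, while assigning it specifically to the truncated form would take a selective knockdown.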